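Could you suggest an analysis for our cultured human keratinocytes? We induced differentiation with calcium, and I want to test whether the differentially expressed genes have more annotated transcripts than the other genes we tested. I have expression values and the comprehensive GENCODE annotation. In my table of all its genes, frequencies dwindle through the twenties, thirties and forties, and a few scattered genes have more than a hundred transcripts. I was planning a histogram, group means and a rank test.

Your plan is suitable. Transcript counts need special handling when an annotation stops at a fixed maximum, as Ensembl's release 112 for Atlantic salmon appears to do at ten. The top value is then only a lower bound, and those genes must be treated separately. Your table trails off into isolated large values, so there is no such ceiling and no reason to exclude the highest counts.

Use the number of distinct transcript identifiers for each gene as it stands. Plot the full range, with a logarithmic frequency axis if the rare values are hard to see. For the comparison group, take the nonsignificant genes that passed the same expression filters. Report each group's mean, and add the median because the distribution is skewed.

For the test, divide genes into bands of similar expression and run a permutation Wilcoxon test, shuffling labels within bands. Well-expressed genes tend to be more thoroughly annotated, and the bands help to account for that. One run with all eligible genes is enough. Word the conclusion in terms of annotated transcripts, since your cells may produce a different number.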